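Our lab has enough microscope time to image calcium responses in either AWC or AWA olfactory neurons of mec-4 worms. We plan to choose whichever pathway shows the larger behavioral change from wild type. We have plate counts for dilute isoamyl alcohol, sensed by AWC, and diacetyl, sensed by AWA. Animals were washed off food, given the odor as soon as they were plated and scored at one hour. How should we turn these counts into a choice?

The customary calculation subtracts the wild-type index from the mutant index for each odor, but here that difference mixes olfaction with a late start. After a wash, mec-4 animals stay in clumps for some 15 minutes while the odor evaporates and spreads.

Write the observed difference as D = S − B, where S is the difference under equal exposure and B is the penalty for missing the early gradient. If S is positive, B shrinks or reverses it. If S is negative, B exaggerates it. Ranking by the size of D therefore favors a defect over an enhancement. Nor must B be equal for two odorants.

B arises from what the moving worms experienced, so it survives both removing origin worms from the tally and counting later. If dispersal takes d minutes and odor arrives at minute w, the exposure lost is d − w, or zero once w reaches d. That dictates the rerun.

First, deposit washed worms centrally on unseeded 9 cm plates with nothing spotted, and wick them dry. Second, wait 15 minutes and verify dispersal, using a longer common wait if either strain needs it. Third, spot 1 µL of odorant opposite 1 µL of solvent. Fourth, wait 5 minutes before adding 1 µL of 1 M sodium azide to both spots, since traps laid at plating could collect random wanderers. Fifth, leave all plates for an identical period of over 2 hours at 18–22°C. Sixth, count immobilized worms in matching areas around the spots.

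Worms reaching neither spot would enlarge only the denominator and drag a slow strain toward zero, so use (odor − control)/(odor + control). Check the proportion captured and confirm that solvent alone gives roughly zero. Recalculate D at several dilutions, then choose the neuron.

B is inferred, and the azide interval has not been optimized. Including some immediate-odor plates, scored identically, would show how much B matters for you.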